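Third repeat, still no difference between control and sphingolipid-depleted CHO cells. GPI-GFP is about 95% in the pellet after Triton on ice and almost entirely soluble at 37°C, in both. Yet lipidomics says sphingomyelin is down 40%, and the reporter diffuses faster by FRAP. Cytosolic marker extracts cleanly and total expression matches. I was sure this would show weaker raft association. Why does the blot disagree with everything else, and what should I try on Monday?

Most likely your extraction conditions are at the two extremes. Even weakly associated protein can pellet on ice, while 37°C releases even strongly associated protein, so a real difference could be invisible at both. In between, weakened association can give way while normal association holds. FRAP measures mobility in living membranes, so the results needn't agree.

On Monday, I'd look for a temperature where the control reporter is just beginning to dissolve. Around 20°C is a starting guess, but it needs checking in CHO cells:

- Extract control cells with 1% Triton at 4, 10, 15, 20, 25 and 30°C for 10 minutes, keeping protein per volume constant. Use prewarmed or prechilled buffer and a controlled block, since drift near the transition can change the result. Alternatively, try 0.5, 1 and 2% on ice.
- Fix the temperature and timing, then compare pellet/soluble ratios for both groups in at least three biological replicates, loading equal proportions of pellet and supernatant. Reading GFP fluorescence speeds up the screen.
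- Include cells treated with 10 mM methyl-beta-cyclodextrin for 30 minutes at 37°C without serum, to show that the assay can detect a shift.
- Blot transferrin receptor, because a cytosolic marker only proves permeabilization.

A shift only at the intermediate temperature means association is weakened but not abolished. If the groups still match there and either side of it, run a flotation gradient, since pelleting also collects material trapped with the cytoskeleton. If that matches too while cyclodextrin shifts it, accept that this depletion doesn't measurably alter detergent resistance.

I'd then measure membrane order with Laurdan or partitioning in giant plasma membrane vesicles. Also run FRAP on a non-raft protein, as faster diffusion could reflect a general membrane change.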